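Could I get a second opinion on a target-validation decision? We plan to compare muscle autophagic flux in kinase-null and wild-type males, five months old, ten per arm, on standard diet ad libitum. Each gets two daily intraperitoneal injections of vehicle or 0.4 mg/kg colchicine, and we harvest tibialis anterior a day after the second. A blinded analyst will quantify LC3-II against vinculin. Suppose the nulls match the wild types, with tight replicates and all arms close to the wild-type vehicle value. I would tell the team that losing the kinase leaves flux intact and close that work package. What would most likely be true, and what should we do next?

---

Flux here is the LC3-II that accumulates with colchicine over the vehicle level. If all four arms sit near wild-type vehicle, that difference is about zero in both genotypes, including the one known to have working autophagy.

Could fed muscle really turn over so little? Autophagosomes are normally cleared within minutes to hours. Even if the LC3-II pool were replaced only once a day, a complete 48-hour block would roughly triple it at constant production, and a half block would raise it by about 60%. Feeding suppresses autophagy and may narrow the response, but I wouldn't expect it to erase the effect of a good block. Results do differ between labs, though, and not all see colchicine raise LC3-II in fed muscle. Ten tight replicates also make sampling noise an unlikely explanation, and a vinculin change that exactly cancels the rise seems contrived.

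That leaves the block or its detection. The regimen is a conventional one, about 12 micrograms per injection for a 30 g mouse, but colchicine is light-sensitive and acts indirectly through microtubules, so the nominal dose doesn't guarantee inhibition in this muscle. A saturated blot or poor separation from LC3-I could also give tight, flat values, and blinding would fix neither.

Matching vehicle levels can't rescue the conclusion, because slower formation and slower clearance can leave the same standing pool. A null with half the normal flux could look exactly like this.

Most likely the assay failed to register flux, with inadequate blockade my leading guess. I'm unsure of the cause but very sure the result would leave the kinase's role unresolved. I would keep the work package open and run a small wild-type pilot with fresh colchicine, read within the blot's verified linear range, then repeat the genotype comparison only once that produces a clear LC3-II rise.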